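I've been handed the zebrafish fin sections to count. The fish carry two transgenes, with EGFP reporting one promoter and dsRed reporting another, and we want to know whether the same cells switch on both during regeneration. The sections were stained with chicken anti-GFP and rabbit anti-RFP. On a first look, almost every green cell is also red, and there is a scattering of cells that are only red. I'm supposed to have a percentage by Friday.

Before counting, I need to know what that rabbit antibody binds. Some anti-RFP antibodies also recognize EGFP, which would give exactly this picture without any co-expression. The red-only cells merely tell me that dsRed isn't turning up green. I'll take fins from EGFP-only siblings through the identical stain and imaging. If their green cells turn red, and dropping the anti-RFP removes that signal, I'll change antibodies and recheck. Native dsRed in spare sections is my fallback, though I might miss dim cells. Ours may well be specific, but until I've checked, I can't call this overlap co-expression.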